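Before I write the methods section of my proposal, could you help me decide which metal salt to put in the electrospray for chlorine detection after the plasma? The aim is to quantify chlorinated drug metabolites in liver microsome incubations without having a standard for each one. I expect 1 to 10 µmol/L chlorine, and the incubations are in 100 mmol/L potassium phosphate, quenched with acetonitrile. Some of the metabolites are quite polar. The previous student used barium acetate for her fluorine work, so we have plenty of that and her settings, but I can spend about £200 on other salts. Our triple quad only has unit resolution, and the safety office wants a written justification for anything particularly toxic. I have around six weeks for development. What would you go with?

I'd go with high-purity lead acetate. Lead binds chloride selectively, so it captures the HCl formed after the plasma more efficiently than barium and tolerates phosphate better, probably because the PbH2PO4+ formed still reacts with HCl. That is your safety justification, alongside controls for its reproductive toxicity, exhaust and waste.

Start with her spray conditions, or about 1 mmol/L, and monitor PbCl+ at m/z 243 and 245, expecting roughly 3.6:1. At unit resolution, hydrated PbOH+ also falls at 243. Increase declustering, or try monitoring each mass through both quadrupoles with modest collision energy, tuning for signal to noise. Check blanks for chloride from the salt, and confirm in week one that you can quantify 1 µmol/L after dilution by the quench.

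Phosphate remains your biggest risk where polar metabolites elute. Lead's tolerance is uncertain above about 0.5 mmol/L, far below your buffer. Use a polar-compatible C18 column, evaporate or dilute the acetonitrile, and divert the salt front to waste. Replace any magnesium chloride in the incubations with the acetate. Then compare three or four chlorinated standards in solvent and blank incubate across the gradient, aiming for responses per chlorine within 15%. Judge suppression by those responses, since with lead, reagent ion loss overstates it.

Spend the £200 on the lead salt and those standards. If lead is refused, fall back on barium (BaCl+, m/z 173 and 175) with stricter phosphate removal. Soluble barium is toxic too, so update her risk assessment. If polar metabolites remain in the salt front, try HILIC or weaker buffer.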